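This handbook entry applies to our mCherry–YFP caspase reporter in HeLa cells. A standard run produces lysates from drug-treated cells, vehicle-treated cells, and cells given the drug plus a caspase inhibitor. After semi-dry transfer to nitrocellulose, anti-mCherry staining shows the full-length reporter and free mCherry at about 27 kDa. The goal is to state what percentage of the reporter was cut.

1. Treat P/(P + U), the product's share of product plus uncut signal, as provisional. Even clean blots can under-detect free mCherry so badly that half-cleaved reporter reads as a tenth or less.

2. Always repeat the calculation on an anti-GFP blot of the same lysates. Each cut also makes one YFP fragment, so a mismatch exposes bias. A match proves less when the fragments are similar in size, because both may be lost.

3. With equal loading, calculate 1 − U(drug)/U(drug plus inhibitor). This avoids comparing different species, but it counts degradation and resolves small changes poorly.

4. Where possible, include equal amounts of fully cut and uncut reporter on the membrane. Their signal ratio, cut over uncut, is k, and P/(P + kU) corrects for unequal detection. Measure k yourself, since evidence on how the bias varies is sparse.

5. Verify by FRET, setting uncut reporter to 0% cleavage and fully cut reporter to 100%. This reading cannot be affected by transfer.

6. If you have only the mCherry ratio, state that true cleavage may be much higher, so that nobody mistakes it for a weak response.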